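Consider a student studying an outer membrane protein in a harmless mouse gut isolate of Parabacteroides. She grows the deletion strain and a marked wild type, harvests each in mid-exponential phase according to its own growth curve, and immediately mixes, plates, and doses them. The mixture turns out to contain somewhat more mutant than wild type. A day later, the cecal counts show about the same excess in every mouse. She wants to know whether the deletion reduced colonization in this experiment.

A hasty reading would give the mutant an advantage, because it produced more colonies at the end. But it also started ahead, and we have to correct for that.

Before we calculate, should we distrust an envelope mutant that seems to do so well? Sometimes we should. Certain mutants are abnormal while dividing and look normal in stationary phase, so a dose taken from an overnight culture can hide a substantial defect. Now look at when she harvested. Both strains were growing exponentially, each timed by its own curve, and they went straight into the mice. There was no stationary inoculum to hide anything. We can analyze her counts in the ordinary way.

First, convert the colony counts to viable numbers, allowing for dilution and the volume plated. Do this for both strains in the dose and in every cecum.

Second, divide mutant by wild type in the dose. Use the plated numbers, whatever ratio she intended to mix.

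Third, calculate the same ratio for each mouse and divide it by the dose ratio. That is the animal's competitive index. A value of one means that the mutant held its share, and a value below one means that it lost ground.

Fourth, take the logarithm of each index, and calculate the mean and its confidence interval, treating mice as the replicates. Logs put a halving and a doubling the same distance from zero. Convert back to obtain the geometric mean and its interval.

Finally, read the interval. Her output ratios resemble her input ratio, so the estimate will be near one. If the interval is narrow enough to exclude a loss she would care about, she has her answer. She should write that, with exponential-phase inocula, the deletion caused no appreciable competitive defect in the mouse cecum at one day.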